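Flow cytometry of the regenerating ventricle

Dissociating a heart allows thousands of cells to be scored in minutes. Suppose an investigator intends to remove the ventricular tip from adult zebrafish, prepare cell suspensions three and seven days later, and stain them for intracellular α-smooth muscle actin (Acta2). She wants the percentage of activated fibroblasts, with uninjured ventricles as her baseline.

An Acta2 gate will miss the cells she wants, because fibroblasts in resected adult zebrafish hearts respond without detectably inducing this marker. It will also admit vascular smooth muscle, which cannot be excluded by position after dissociation. She should use fish with a col1a2 fibroblast reporter and count labelled cells on both days. She should also sort fibroblasts together with epicardium, the outer heart layer, and measure the activation genes postnb and fn1a/b, comparing everything with uninjured hearts. She should call an Acta2+ event a fibroblast only when it also carries the reporter.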